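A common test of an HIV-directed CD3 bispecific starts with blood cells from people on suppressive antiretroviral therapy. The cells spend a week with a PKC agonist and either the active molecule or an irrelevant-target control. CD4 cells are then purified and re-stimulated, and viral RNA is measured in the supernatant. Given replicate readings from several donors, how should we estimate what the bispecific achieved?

The usual estimate compares active (T) with control (C), but a null result could mean either that the bispecific failed or that the agonist left little to remove.

Let V be the RNA released after vehicle pretreatment. Agonist alone leaves a fraction f of that response, so A = fV. An inert control gives C ≈ A. If the bispecific removes a fraction k of the remainder, then T ≈ (1 − k)fV.

Thus T/V mixes both effects, while 100 × (1 − T/C) isolates the bispecific's percentage reduction. However, k describes only the response that remains. If the agonist has depleted or desensitized the targetable cells, even a good molecule may give k near zero. Because f cancels, T/C cannot warn you.

It follows that every donor needs replicated vehicle and agonist-only arms to measure f = A/V. Flag drops beyond replicate variation, using a rule set before seeing T. Report everyone, pooled and grouped, and call flagged nulls inconclusive. Evidence that low f predicts non-response is thin, so it never justifies exclusion.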